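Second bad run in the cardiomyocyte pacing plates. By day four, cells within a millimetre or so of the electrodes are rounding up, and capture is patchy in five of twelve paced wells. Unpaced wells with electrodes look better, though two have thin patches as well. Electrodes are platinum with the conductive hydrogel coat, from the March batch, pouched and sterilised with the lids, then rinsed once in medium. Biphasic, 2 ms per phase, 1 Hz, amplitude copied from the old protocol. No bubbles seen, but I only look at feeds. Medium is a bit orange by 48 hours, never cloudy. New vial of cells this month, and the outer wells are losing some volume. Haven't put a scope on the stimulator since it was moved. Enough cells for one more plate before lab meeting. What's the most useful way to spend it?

Use the plate to separate pacing damage from coating toxicity, but scope the stimulator first. My leading suspect is electrode reactions from excess amplitude or DC leakage, followed by coating or sterilant residues, then evaporation and the new vial.

Today, run spare electrodes in medium and record across a 10 to 100 Ω series resistor with a differential or isolated input. Check each channel for equal charge in both phases and no sustained current between pulses. Correct any imbalance, adding blocking capacitors if needed. Also soak half the electrodes for 48 to 72 hours in sterile medium with daily changes, saving the first extract.

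If the coat is PEDOT/PVA-taurine, drying and ethylene oxide sterilisation may have lowered its charge injection limit. Pulse a sterilised, rehydrated spare at the old amplitude and check that it doesn't polarise past −0.6 V versus Ag/AgCl after subtracting the initial resistive step.

Assuming 24 wells, I'd run eight groups of three:

1. Leave out electrodes to check the cells.
2. Use the extract without electrodes to test for leachables.
3. Leave once-rinsed electrodes unpaced.
4. Leave soaked electrodes unpaced.
5. Pace once-rinsed electrodes at the old amplitude.
6. Pace soaked electrodes at the old amplitude.
7. Pace once-rinsed electrodes at about 1.2 times measured capture threshold.
8. Pace soaked electrodes at 1.2 times threshold, your likeliest working condition.

Spread each group across inner and outer positions, fill the spaces between wells with sterile water, and feed daily, using saved extract for group 2. Orange, clear medium at 48 hours is probably ordinary metabolism. Start pacing once the monolayers beat evenly, recheck capture daily, and photograph the same spots near and far from the electrodes through day four.

Damage only at the old amplitude means you should turn it down. Damage with extract or once-rinsed electrodes calls for longer soaking, plus longer aeration if you use ethylene oxide. Poor outer wells implicate evaporation, while poor group 1 wells regardless of position implicate the cells or plating. If everything recovers, credit any stimulator repair or the better feeding and humidity.

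Should even soaked, unpaced electrodes harm cells, switch to another batch or bare platinum. The daily photographs will give you something useful for lab meeting either way.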